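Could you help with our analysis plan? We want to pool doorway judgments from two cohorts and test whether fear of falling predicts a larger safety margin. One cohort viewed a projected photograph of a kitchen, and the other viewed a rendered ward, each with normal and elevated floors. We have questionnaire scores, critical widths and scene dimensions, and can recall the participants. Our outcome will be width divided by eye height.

First, measure where each participant perceives eye level in every scene they judged. It can fall far from the vanishing point and rise with the floor, so camera height minus elevation could make scene differences look like caution.

Under the original viewing conditions, average six to ten settings of a horizontal line to apparent eye level. Multiply its screen height above that condition's doorway base by simulated doorway distance over screen distance. Divide critical width by the result.

Report your regression with both this ratio and the geometric one, since subjective scaling remains unproven.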